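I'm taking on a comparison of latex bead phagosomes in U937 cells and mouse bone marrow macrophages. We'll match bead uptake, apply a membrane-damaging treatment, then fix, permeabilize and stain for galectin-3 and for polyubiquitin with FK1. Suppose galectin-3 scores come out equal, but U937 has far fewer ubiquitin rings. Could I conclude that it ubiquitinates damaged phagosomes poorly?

That would mean inferring absence from a failure to see something, in two settings where seeing may not be equally easy. A thin bright edge vanishes when the space beside it is labelled just as strongly.

FK1 labels polyubiquitin in the cytosol, so a brighter U937 interior could produce this whole result and send me hunting for a missing ligase. Equal uptake and galectin-3 wouldn't exclude it. Masking is untested for beads, however, and labs disagree about it even for Legionella vacuoles, which usually score around 55–80% in both hosts intact.

So I couldn't conclude it yet. I'll start with wild-type and dotA Legionella controls in intact cells of each type. At identical, unsaturated settings, I'll also ask whether the excess rim brightness on macrophage beads would show against U937 cytosol. If all that is clear, intact scoring stands. If cytosol obscures the positives, I'll record recruitment as not reliably assessed and stain phagosomes from postnuclear supernatants of both types, using a membrane marker to exclude bare beads. A gap that closes would point to masking. If it persists, I'll check for selective loss of fragile phagosomes before blaming ubiquitination.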